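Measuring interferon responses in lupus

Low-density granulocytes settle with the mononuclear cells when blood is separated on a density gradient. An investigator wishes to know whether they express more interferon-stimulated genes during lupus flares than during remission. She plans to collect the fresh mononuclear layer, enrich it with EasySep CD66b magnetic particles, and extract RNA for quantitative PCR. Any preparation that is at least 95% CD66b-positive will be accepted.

A quick reading of these data could assign to granulocytes a response occurring in other cells. In adults with surgical sepsis, this selection recovers two populations from fresh blood mononuclear cells: granulocytic cells rich in CD66b, and CD14⁺ monocytic cells with a little of it. Both count toward CD66b purity. Whether lupus samples behave alike is unsettled, but if they do, a flare could change the result simply by changing the mixture.

Examine a few preparations from both flare and remission as follows.

1. Block Fc receptors in an aliquot, then add a viability dye and antibodies to CD66b, CD14 and CD15.
2. Prepare a control lacking only the CD66b antibody, and use it to place the CD66b threshold.
3. Select live single cells, drawing the scatter gate widely enough to include monocytes.
4. Display CD66b against CD14. Count the CD14⁺ cells with low CD66b, including those beneath the threshold, since they too will be lysed. Treat CD15 as supporting evidence only.
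5. Convert their cell fraction, f, into an RNA share using fr/(fr + 1 − f). Here r is the RNA yield of a monocytic cell divided by that of a granulocyte.

The conversion matters because granulocytes yield little RNA. With an assumed r of 5, a monocytic fraction of 5% would supply about a fifth of the RNA. Use a range of plausible values if you have not measured r.

When the contribution is negligible for the genes of interest, proceed and retain CD14 in routine purity staining. When it is appreciable, report both proportions and attribute expression to CD66b⁺ cells from the mononuclear layer. If the question demands granulocytes alone, first try sorting CD66b-high CD14⁻ cells or removing CD14⁺ cells before selection. Reassess composition, recovery and activation after this extra handling, and adopt the procedure if all three are acceptable.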